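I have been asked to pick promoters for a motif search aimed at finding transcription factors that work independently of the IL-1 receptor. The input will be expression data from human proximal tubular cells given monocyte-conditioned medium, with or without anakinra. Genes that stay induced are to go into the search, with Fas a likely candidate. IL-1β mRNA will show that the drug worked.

One transcript is vouching for blockade of every gene here. Against added IL-1β, anakinra can lower that transcript roughly tenfold yet spare Fas, probably because Fas saturates on very little signal. My motif search could therefore include receptor targets.

I'll run an IL-1β dilution series for each candidate, then seek a nontoxic anakinra dose that returns it to near baseline, using ligand that fully induces it and covers the medium's exposure. Such a dose may not exist. Any IL-1β-inducible gene that I cannot block stays unclassified and out of the search.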